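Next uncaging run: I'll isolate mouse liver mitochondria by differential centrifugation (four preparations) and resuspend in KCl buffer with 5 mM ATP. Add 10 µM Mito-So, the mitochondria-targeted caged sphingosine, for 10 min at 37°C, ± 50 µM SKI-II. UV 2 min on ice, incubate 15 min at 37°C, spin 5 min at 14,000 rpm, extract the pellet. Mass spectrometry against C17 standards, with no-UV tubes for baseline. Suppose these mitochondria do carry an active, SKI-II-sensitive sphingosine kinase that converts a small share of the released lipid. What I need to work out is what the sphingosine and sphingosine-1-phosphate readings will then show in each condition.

If this experiment misled despite clean controls, the likeliest hidden step would be fractionation. Kinase in residual cytosol or co-sedimenting membranes could make sphingosine-1-phosphate (S1P) that also depends on UV and responds to SKI-II. To account for the signal, however, contaminants would have to outproduce the mitochondrial enzyme. Isolation removes most cytosol, and the probe concentrates its substrate in mitochondria. Given an active mitochondrial kinase, contaminants probably make a minor contribution, although these readings alone cannot prove the enzyme's location.

Alternatively, S1P could escape into the discarded supernatant. Nearly all would have to leave to erase the signal, which is unlikely for a membrane-associating lipid in buffer without albumin or another carrier.

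Both no-UV conditions should therefore show low endogenous sphingosine and little S1P, since the intact caged compound has a different mass and is not a kinase substrate. UV without inhibitor should give a large rise in sphingosine and a clear, much smaller absolute rise in S1P. UV with SKI-II should give a similar sphingosine rise, with S1P reduced towards baseline. Because only a small share is converted, the extra sphingosine spared by inhibition will probably be too small to resolve.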